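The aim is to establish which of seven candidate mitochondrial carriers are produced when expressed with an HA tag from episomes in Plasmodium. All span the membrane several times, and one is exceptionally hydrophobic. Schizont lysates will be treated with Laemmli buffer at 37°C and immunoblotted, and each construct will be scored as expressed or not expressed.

Any hydrophobic candidate lacking a band will be retested at room temperature before scoring. In Plasmodium lysates, such a protein can be missed at 37°C yet appear without warming, even when other multipass proteins blot well, although this rests on unpaired bench observations of one protein.

DNase-treated lysate containing protease inhibitors will stand for 45 minutes in an equal volume of 2X Laemmli buffer, then run beside an untagged control. Tag-specific bands will count even if faint or undersized. Candidates detected at 37°C will keep that treatment. Remaining blanks will stay unscored pending a same-gel temperature comparison, followed if necessary by transfer, construct and immunofluorescence checks.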